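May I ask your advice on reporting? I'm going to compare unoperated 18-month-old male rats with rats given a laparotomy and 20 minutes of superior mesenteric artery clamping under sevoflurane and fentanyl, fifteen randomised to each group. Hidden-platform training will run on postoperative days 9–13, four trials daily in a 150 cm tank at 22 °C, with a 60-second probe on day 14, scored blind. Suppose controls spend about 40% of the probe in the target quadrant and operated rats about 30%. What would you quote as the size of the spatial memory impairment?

Let's put three numbers on the board: 40% for controls, 30% for operated rats and 25% for a rat searching without any spatial preference. That chance level is shared by both groups, so it cancels when we subtract, but it doesn't cancel when we divide. Calling 30 against 40 a "25% memory loss" would treat zero quadrant time as zero memory. Measured from chance, we have 15 points against 5, so about two-thirds of the preference is gone. That ratio has a small, noisy denominator, which makes the absolute difference the better headline.

Now we ask what else differs between the groups. Operated rats might be sore or weak, and slower swimming would lengthen escape times and reduce crossings. But we're using the share of time in a quadrant, and a slow rat that knows the location still concentrates its search there. If a control reaches the area in roughly five seconds, swimming 20% slower costs little more than a second, whereas our gap is six seconds. We would need marked disability, floating or wall-hugging, which is unlikely two weeks after surgery and would show in the tracks.

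Only the operated rats receive sevoflurane and fentanyl, too. A short exposure is unlikely to explain much this late, and we cover it by attributing the effect to the whole procedure. Since training also follows surgery, the deficit can include poorer learning as well as poorer retention.

So we quote a reduction of 10 percentage points in target-quadrant time on day 14, from 40% to 30% with chance at 25%, or 24 versus 18 seconds of the probe. We add the confidence interval from the individual rats and describe it as impaired spatial learning and memory after laparotomy with mesenteric ischaemia under anaesthesia. If we want a relative figure, we can add that above-chance preference fell by roughly two-thirds, clearly labelled as approximate.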